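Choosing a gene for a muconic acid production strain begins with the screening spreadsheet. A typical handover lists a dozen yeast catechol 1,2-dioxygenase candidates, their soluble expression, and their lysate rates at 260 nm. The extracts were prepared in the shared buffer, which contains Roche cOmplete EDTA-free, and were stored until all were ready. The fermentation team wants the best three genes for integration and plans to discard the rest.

Establish that the rates reflect the genes before ranking them. The cocktail can leave a functional enzyme almost inactive, so sorting this spreadsheet could eliminate your best candidate. This sensitivity is established for only one yeast enzyme and must be checked in its relatives.

1. Mark weak entries as inconclusive because of possible inhibition. A successful control from another species cannot validate them, since sensitivities may differ.
2. Regrow those clones, divide each pellet, and lyse cold near pH 7.5 with and without cocktail, omitting EDTA. This is the decisive comparison. Desalted old extracts are unsuitable because the loss may be permanent.
3. Assay immediately. Freezing can destroy activity, and refrigerated lysate can lose roughly half in a day.
4. Record absorbance at 260 nm at 20-25°C in 50 mM Tris-HCl, pH 7.5, with about 0.5 mM catechol. Include empty vector to measure background and an active enzyme to verify detection.
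5. Subtract the empty-vector slope. Calculate U/mL as (net absorbance change per minute × assay mL) / (16.8 × path length in cm × sample mL), which puts all samples on one scale.
6. Dose some untreated lysate with cocktail for the original time and at the original concentration. Recovery on omission together with loss on addition confirms interference. Score that gene functional and retest the other negatives.
7. Where protein is degraded, check inhibitors individually or move quickly to metal-affinity purification. Desalt, because nickel can inhibit, and keep the product at 4°C, where it can last for weeks.
8. Explore iron loading, tag placement and alternative substrates for candidates that still fail, because the main handling hazards have now been removed. Activity on hydroxyquinol does not by itself exclude activity on catechol.
9. Choose the three genes from fresh, inhibitor-free measurements of every candidate, normalized to protein concentration, so that all compete under equal conditions.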